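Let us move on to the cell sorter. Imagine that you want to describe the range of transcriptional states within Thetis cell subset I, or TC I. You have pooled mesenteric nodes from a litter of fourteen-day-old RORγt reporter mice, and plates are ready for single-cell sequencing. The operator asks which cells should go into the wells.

Your answer decides what you can discover, because no analysis brings back a cell that went to waste. Ask for live CD45+ singlets that are negative for lineage markers and CXCR6, high for MHCII and positive for NCAM1. Leave RORγt out of the sort decision.

Why ignore the very factor that this family is known for? Of the four subsets, TC I have the least of it. Demand a reporter signal from these nodes and you throw away close to half your target, then describe the brighter remainder as though it were the whole. A RORγt-Cre fate mapper will disappoint you too, since most of the overlooked cells stay unlabelled. NCAM1 is what keeps conventional dendritic cells out of your wells, so place that boundary with a fluorescence-minus-one control.

Do record each cell's reporter intensity by index sorting. You can then see whether the dark cells have TC I transcriptomes. That check matters especially if you change reporter, age or tissue, because our knowledge of the shortfall rests on just one of each.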